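Quantitative PCR is meant to reveal which cells express a gene. In mouse thymus, however, it can flag more cell types than may really make a transgene's protein, possibly because RNA from the opposite strand gives the same product. Amplifying harder cannot help an assay that lumps two sources together.

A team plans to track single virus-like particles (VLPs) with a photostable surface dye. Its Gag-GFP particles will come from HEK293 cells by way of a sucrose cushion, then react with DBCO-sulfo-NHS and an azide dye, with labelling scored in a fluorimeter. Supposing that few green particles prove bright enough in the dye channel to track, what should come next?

The fluorimeter, like the PCR, adds up all sources, so its reading flatters the one of interest. The second source here is extracellular vesicles that pellet alongside the VLPs. Adjusting the recipe to raise that reading could waste weeks brightening vesicles.

Sharing a producer cell does not give these particles equal reactivity. Even after optimisation, vesicles can monopolise the dye while only about 5% of VLPs register. Before adding more reagent, the team should count Gag-only, dye-only and double-positive spots. It should also label mock-transfection vesicles, matched for concentration and culture history. If those explain the bulk signal and dye-only spots dominate the dye channel, it should test a genetically displayed labelling tag.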